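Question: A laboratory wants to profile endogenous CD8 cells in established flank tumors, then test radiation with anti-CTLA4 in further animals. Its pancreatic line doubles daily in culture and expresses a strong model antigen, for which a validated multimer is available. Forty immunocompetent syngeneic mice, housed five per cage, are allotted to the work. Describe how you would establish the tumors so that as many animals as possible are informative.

Model answer: Telling tumor-specific cells from bystanders might seem the main difficulty, but the multimer handles that for this antigen. The harder problem is that one host defense is unwanted at the beginning and essential at the end. Unchecked, such a defense can clear grafts. Suspended briefly, it can rebound, though not necessarily with all its former abilities.

Thus intact CD8 responses may shrink this cohort, while depleting every animal could make a useful therapy look ineffective.

I would inject 2.5–5 million cells subcutaneously and, except in undepleted controls, give one simultaneous 200 µg intraperitoneal dose of anti-CD8. This can establish tumors in all recipients. After about three weeks, with recovery confirmed in blood, I would expect dense CD8 infiltrates expressing exhaustion markers, probably because antigen remains available.

Blocking the implantation response can prevent later cures by radiation plus anti-CTLA4, although beginning that combination three weeks after anti-CD8 remains untested. I would therefore give the undepleted controls identical therapy, compare responses, and stain tumor-specific CD8 cells from both groups for the residency marker CD103.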